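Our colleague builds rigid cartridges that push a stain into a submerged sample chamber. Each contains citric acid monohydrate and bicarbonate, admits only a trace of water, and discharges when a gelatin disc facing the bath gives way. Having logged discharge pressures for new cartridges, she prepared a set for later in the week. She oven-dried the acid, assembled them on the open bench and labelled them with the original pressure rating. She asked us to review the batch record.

Most people would dry the acid first too, but its water helps generate the gas. Slower inflation gives the wet disc longer to soften, which probably explains why drying can more than halve discharge pressure. Her labels are therefore doubtful.

She should rebuild with undried acid, assembling and sealing in foil at 15–19% relative humidity for a few days at room temperature. If dried acid is unavoidable, she should also shield the disc while pressure rises. This advice is unproven in cartridges, so she should compare five fresh with five stored before relabelling.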